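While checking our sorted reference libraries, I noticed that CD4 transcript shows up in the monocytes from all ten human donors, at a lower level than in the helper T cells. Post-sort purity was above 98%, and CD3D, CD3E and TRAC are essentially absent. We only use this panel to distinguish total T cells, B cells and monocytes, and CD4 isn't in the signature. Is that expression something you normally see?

Yes, that's normal. Human monocytes express CD4, both as transcript and as surface protein. On a flow plot they form the familiar CD4-dim population below the bright helper T cells. Mouse monocytes generally lack it, which is one reason the finding can catch people by surprise.

Your own checks also argue against contamination. If enough helper T cells had come through the sort to account for the CD4 signal, they would have brought CD3D, CD3E and TRAC with them. With those essentially absent, purity above 98% and the same pattern in all ten donors, there's no reason to re-sort or exclude any libraries.

Since CD4 isn't in your signature, it doesn't contribute to the fit for T cells, B cells or monocytes, and you can use the references as they are. If you later extend the panel to separate CD4 from CD8 T cells, use a multigene signature and keep monocytes in the reference, because CD4 alone would make monocyte-rich samples look rich in helper T cells.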